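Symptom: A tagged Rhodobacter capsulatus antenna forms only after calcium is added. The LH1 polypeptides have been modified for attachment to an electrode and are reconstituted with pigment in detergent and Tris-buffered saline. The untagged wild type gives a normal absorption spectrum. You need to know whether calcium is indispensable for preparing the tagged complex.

Action: Retest without saline, at an ionic strength near 0.02 M (I = ½Σcz², for ion molarities c and charges z). Even 0.06 M can erase a fragile construct's calcium-free assembly while sparing wild type. Avoid 50 mM phosphate, which reaches about 0.12 M.

Use 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL. Compare chilled samples containing no addition, 5 mM CaCl₂, or the ionically equivalent 15 mM NaCl. LH1 in either calcium-free sample shows that calcium is dispensable. The threshold is poorly established, so titrate salt to locate yours.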